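Neutron scattering is supposed to measure how much interface lies between oil and water in a microemulsion. I read that the standard model allows just one blurred boundary. Sugar surfactants probably add a layer of bulky headgroups, and with nowhere to put it, a handsome fit can return too much area and too little roughness.

What I take from this is that a component left out of a model reappears as error in the numbers it may adjust.

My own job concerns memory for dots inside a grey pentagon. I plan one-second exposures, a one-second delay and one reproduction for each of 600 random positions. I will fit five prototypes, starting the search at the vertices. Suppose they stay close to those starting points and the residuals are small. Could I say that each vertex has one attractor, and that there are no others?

I couldn't. My five points correspond to that single boundary, and my fitted coordinates to the area and roughness. An attractor along a side could only show itself by tugging a prototype or adding a little to noisy residuals. I would merge neighbouring regions, and then publish my own assumption.

Prototype fits can miss attractors as well as mislocate them, and assigning one per corner leaves the count untested. Unlike the scattering analyst, though, I can obtain the structure directly. I'll run about 500 chains from random positions, each response becoming a new person's stimulus, for roughly 20 generations or until the distribution stops moving. Smoothing the endpoints at about 0.025 of image size should reveal graded structure toward edges and vertices. I'll count peaks that persist in both halves of the chains and at other widths, and state the exposure and smoothing beside that number.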